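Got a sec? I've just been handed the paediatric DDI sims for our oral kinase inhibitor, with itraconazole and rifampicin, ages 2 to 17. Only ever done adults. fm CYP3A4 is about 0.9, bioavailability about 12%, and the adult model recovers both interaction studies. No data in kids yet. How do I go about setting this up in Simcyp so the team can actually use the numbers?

Carry the adult model unchanged into the paediatric population, and give the team interaction ratios and absolute exposures by age band, with a sensitivity range. Hepatic CYP3A4 is largely mature by two, so with 12% bioavailability your main uncertainty is probably gut first pass.

1. Split the adult bioavailability into fa, Fg and Fh. Complete inhibition gives roughly tenfold from systemic CYP3A4, multiplied by up to 1/Fg, so the split matters. Check that clearance is entered as enzyme kinetics, so ontogeny applies.

2. In Sim-Paediatric, use bands of 2 to under 6, 6 to under 12 and 12 to under 18 years, each with 10 trials of 20 and a fixed seed. Run your drug alone first, in the intended formulation, to find doses matching adult exposure.

3. Keep the perpetrator files you verified, including hydroxy-itraconazole. Reasonable doses are itraconazole 5 mg/kg/day, capped at 200 mg to match a typical adult study, and rifampicin 15 mg/kg/day, capped at 600 mg. Compare their simulated concentrations with published paediatric data, since young children often have lower exposure and underdosing could look like an age effect.

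4. Give rifampicin for 14 days before your drug, and itraconazole for at least four days, or about 14 to represent chronic treatment. Continue both throughout sampling, allowing for the longer inhibited half-life, and simulate your drug at steady state too.

5. Run both hepatic CYP3A4 ontogeny profiles, entering the gut curve explicitly, because v20 pairs profile 1 (Salem) with a maturing gut and profile 2 (Upreti) with adult gut levels. Check this in your version. Test each with a maturing gut, adult levels and a high case, either profile 2 copied into the gut or about twice adult levels. Higher gut activity in young children would enlarge the itraconazole ratio, but it is uncertain, so keep it as a scenario to check against paediatric data. Also try alternative fa and Fg splits that still fit the adult studies.

6. Report geometric mean AUC and Cmax ratios with 5th to 95th percentiles beside the adult values, then simulate the proposed dose adjustments using available strengths.

Expect to recommend avoiding rifampicin, and avoiding itraconazole or cutting the dose substantially. If the advice holds across scenarios, the team can use it provisionally. Where it changes, exclude the combination until the first paediatric PK data arrive.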